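# Choosing a polymerase to limit chimeras in 16S sequencing

For 16S amplicon sequencing, it is natural to pick the highest-fidelity polymerase, expect fewer chimeras too, and leave the rest to software. But an enzyme with fewer base errors can make far more chimeras. At 30 cycles, Q5 and Phusion can have about half the base error rate of AccuPrime yet yield roughly 8% chimeric reads against its 1%.

This holds for V4 amplicons from a simple mock community. Whether the ranking carries over to other regions, diverse samples or individually optimised reactions isn't established. One plausible explanation is that fidelity reflects misincorporation whereas chimeras come from incomplete products priming on related templates, although buffer, cycling conditions or an earlier plateau could explain the gap instead.

Software can clean up the two artifacts unequally. In a simple community, denoising by preclustering at 2 nt can cut base errors roughly tenfold, while UCHIME can miss from about a tenth to half of the chimeras at 25 or more cycles. Other tools may perform differently.

Fidelity is still the right guide to base errors, and a higher-fidelity enzyme can keep a two- to threefold advantage after denoising. For coarse comparisons of stool communities, differences between people outweigh the choice of enzyme, so keeping one protocol throughout is the priority.

When chimeras matter, take these steps.

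1. **Choose the enzyme on measured chimera formation.** Shortlist AccuPrime and KAPA HiFi. On a V4 mock at 30 cycles, they give roughly 1–2% chimeras, several times fewer than Q5, Phusion or Platinum. KAPA also has about half the base error rate of AccuPrime and gives the fewest detected chimeras of these enzymes in stool, though anecdotally it often gives low yields and primer dimers despite optimisation.

2. **Use the fewest cycles that give enough product.** The chimeric fraction rises with cycle number in both mock and stool samples, and fewer cycles also reduce base errors in a mock. Expect too little product at 15 cycles and too few reads from some stool samples at 20.

3. **Benchmark under your own conditions.** Amplify a mock community of known sequences with your current and candidate enzymes, at your usual cycle number and at five fewer, and add the products to a routine run. Record yield and denoised error rate. Score chimeras against all possible chimeras of the reference sequences, for example with mothur's seq.error, and count how many your usual caller misses.

For a new study, switch if the candidate gives clearly fewer chimeras at a similar yield with acceptable denoised errors. Otherwise, keep your current enzyme and reduce the cycles as far as yield allows.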